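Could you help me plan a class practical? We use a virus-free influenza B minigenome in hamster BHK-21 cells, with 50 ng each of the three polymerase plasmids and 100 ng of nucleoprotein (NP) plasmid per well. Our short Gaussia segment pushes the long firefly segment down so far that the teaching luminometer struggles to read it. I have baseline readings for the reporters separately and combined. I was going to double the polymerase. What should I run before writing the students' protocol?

Make doubling polymerase and NP together your leading candidate. Polymerase by itself can reduce light output, especially from the long segment, while the normalised ratio suggests that competition has eased. Your students could end up with a better ratio and nothing they can read. The evidence is narrow and may not carry over to your polymerase or cells, so run this pilot.

First, make four mixtures. Use 50 ng of each subunit with 100 ng NP, 50 with 200, 100 with 100, and 100 with 200. Bring each to 500 ng of support DNA with empty vector. Keep the last mixture even if NP alone does nothing, because the need for NP may grow with polymerase.

Second, give each mixture firefly only, Gaussia only and both. Keep each reporter's dose fixed, and replace an omitted reporter with empty vector. Include replicates and untransfected wells.

Third, divide every raw reading by its counterpart in the baseline mixture to see what happened to output.

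Fourth, work out R = (paired firefly / paired Gaussia) / (solo firefly / solo Gaussia) for each mixture. Below one, Gaussia has the advantage.

Fifth, look behind any rise in R at all four numbers, since a drop in solo firefly is enough to produce it. Accept a mixture only if raw paired firefly goes up. Distrust R wherever firefly is near background.

Sixth, repeat the pilot and base the handout's expected readings on those raw values. You cannot turn a fold change in R into a fold change in brightness.

Finally, tell the demonstrators that dim polymerase-only wells may be a real result. They should assess transfection from parallel baseline wells, replicate agreement and preferably a control driven by a cellular promoter. Gaussia is unsuitable for that job because it takes part in the competition and responds to your changes.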